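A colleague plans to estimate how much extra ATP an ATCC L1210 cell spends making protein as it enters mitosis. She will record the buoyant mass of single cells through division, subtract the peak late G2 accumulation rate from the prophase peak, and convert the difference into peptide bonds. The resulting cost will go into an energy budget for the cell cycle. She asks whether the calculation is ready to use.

The conversion would charge ribosomes for mass that can be removed without affecting them. Protein synthesis does climb in prophase in these cells, but mitotic swelling contributes to the faster mass gain. She should repeat the weighing with swelling blocked by 10 µM EIPA, and confirm with O-propargyl-puromycin pulses that the drug leaves translation unchanged. She can expect the excess to disappear while translation stays high, so the treated slope could understate biosynthesis. She should report mass gain separately and base the relative increase in ATP cost on the translation measurement.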